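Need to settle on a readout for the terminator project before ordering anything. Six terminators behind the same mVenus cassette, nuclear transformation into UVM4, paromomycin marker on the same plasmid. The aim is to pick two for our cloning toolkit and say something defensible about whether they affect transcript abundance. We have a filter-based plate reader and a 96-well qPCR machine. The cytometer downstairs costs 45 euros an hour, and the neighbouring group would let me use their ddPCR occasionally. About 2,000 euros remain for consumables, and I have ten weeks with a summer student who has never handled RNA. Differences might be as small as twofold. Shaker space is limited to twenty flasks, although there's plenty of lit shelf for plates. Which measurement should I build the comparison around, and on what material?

Build it around RT-qPCR on pooled transformants, with mVenus cytometry on the same cultures. Fluorescence alone can't establish transcript abundance, and pooling averages out position effects that would swamp a twofold difference, provided enough clones express.

1. Do three independent transformations per terminator, linearising identically and well clear of the terminator. Select on 10 µg/mL paromomycin and pool at least 300 colonies from each, first saving about 160 per terminator in 96-well plates.
2. Grow the 18 pools plus untransformed UVM4 in 19 flasks for two or three days. Harvest together in mid-log phase and freeze duplicate pellets.
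3. Run the cytometer that day, recording mean fluorescence and the fraction positive. Allow two or three hours. Your plate reader may struggle against the chlorophyll background.
4. Use column preps, DNase in solution, an amplicon within mVenus and two reference genes. Prime with random hexamers, since poly(A) tails may differ. No-RT controls should be at least five cycles later.
5. Repeat with fresh transformations, giving six replicates to resolve a one-cycle difference.

Non-expressers can dilute transcript into background and flatten differences. This varies between labs and terminators, so check step 3 before extracting. If roughly a third or fewer express, screen the saved clones for all six and pool each transformation's brightest few equally. Report those as top expressers, alongside the fraction positive.

Have the student practise on spare cells while the first colonies grow. Each round takes about three weeks, and I'd budget roughly 1,400 euros for reagents and 270 for cytometry, plus any clone screening.

Choose two terminators that do well on both readouts, and confirm their polyadenylation sites by 3' RACE. Save ddPCR for close calls or Cqs above 30.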